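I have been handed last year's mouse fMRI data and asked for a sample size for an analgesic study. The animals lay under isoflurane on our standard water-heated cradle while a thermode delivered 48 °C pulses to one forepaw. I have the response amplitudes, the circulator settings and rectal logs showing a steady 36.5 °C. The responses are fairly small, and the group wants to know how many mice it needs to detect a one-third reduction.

Before calculating anything, I need to measure how hot the skin gets where it lies over the water pipes. The rectal logs cannot tell me. A mouse loses heat nearly everywhere, and our cradle replaces it through one small patch, so roughly:

contact − core temperature = (heat loss − metabolic heat) / (contact area × conductance per unit area).

On a conventional cradle, that patch can reach 44–47 °C while the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C. Continuous noxious input from the belly could have damped the paw responses through diffuse noxious inhibitory control, and I would be sizing the study around that damped signal.

I will work in this order.

1. I will calibrate thin fiber-optic probes, including in the magnet, where some read several degrees low.
2. I will restore last year's cradle, coil and water settings. Once a mouse's rectal temperature is stable in the bore, I will read the interface over the pipes, at mid-trunk and at the front, plus the back, scalp and air. Each site gets its own column, since a mean would hide a hot spot.
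3. If any contact exceeds about 39 °C, I will cut heat loss so that the floor can run cooler. Ideally, the mouse will lie on a grid in a chamber with separately heated floor and shell, in air near 36 °C.
4. I will confirm that rectum, back and belly stay within about 0.5 °C of target.
5. I will compare these readings with the skin under the thermode, which may fall a couple of degrees short of its setting.

If the warming changes, the sample size should come from a fresh pilot. Cradle heat has not been shown to shrink fMRI responses, so I cannot simply scale up the old amplitudes. If the old rig is unavailable, I will mark my estimate as provisional, explaining that skin temperature was unmeasured and possibly noxious.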